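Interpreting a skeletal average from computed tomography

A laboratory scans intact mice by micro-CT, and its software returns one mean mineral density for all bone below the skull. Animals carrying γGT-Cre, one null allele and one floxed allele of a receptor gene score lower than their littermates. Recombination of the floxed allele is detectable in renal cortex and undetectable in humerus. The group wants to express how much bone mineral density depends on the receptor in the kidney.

The scan includes the spine, but the recombination assay sampled only a limb. To see why this matters, write the average as

D = fA + (1 − f)L,

where A and L are axial and limb densities, and f is the axial share of bone volume. For small changes,

ΔD ≈ fΔA + (1 − f)ΔL + (A − L)Δf.

Crediting all of ΔD to the kidney requires every term to be free of local effects. Cre deletion is permanent and inherited by daughter cells, so it follows lineage. The humerus derives from lateral plate mesoderm, vertebrae from somites, and spinal cord from neural tube. A negative humerus therefore speaks only for ΔL. γGT-Cre can recombine in spine despite negative long bone, and malformed vertebrae could shift both A and f.

The procedure follows directly. Assay spine separately in several mice, inspect scans for wedging and fusion, and score tails from birth. Report A and L separately against Cre-negative null/flox controls. If spine is positive, base the renal argument on ΔL and blood mineral and hormone measurements.

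Evidence for spinal activity is narrow, and deletion may be harmless where the gene is unused, so check its expression there.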